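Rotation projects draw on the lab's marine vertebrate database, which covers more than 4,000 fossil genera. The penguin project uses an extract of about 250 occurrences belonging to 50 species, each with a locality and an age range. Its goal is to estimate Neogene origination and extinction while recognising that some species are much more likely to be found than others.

Most people would first try PyRate's default Metropolis-Hastings sampler with Gamma preservation heterogeneity (-mG), and here that is correct.

The option becomes risky when an analysis is large enough to need Gibbs sampling. Replicates may then seem converged yet contradict one another on preservation, whereas without -mG the two samplers agree closely. Only 50 species enter this analysis, so the parent database's size is irrelevant.

1. Retain records from before and after the Neogene, because truncation creates edge effects.
2. Prepare ten replicates with one random age per collection, to carry dating uncertainty through.
3. Run -PPmodeltest so that the data guide the preservation model. For time-varying rates, use stage boundaries and -pP 1.5 0.
4. Keep the default sampler and add -mG, because species differ in their chances of discovery.
5. Start at 10 million iterations with 10% burn-in, and lengthen until all effective sample sizes top 200, so that summaries are reliable.
6. Confirm as usual that the replicates agree, then pool them and report rates with credible intervals.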